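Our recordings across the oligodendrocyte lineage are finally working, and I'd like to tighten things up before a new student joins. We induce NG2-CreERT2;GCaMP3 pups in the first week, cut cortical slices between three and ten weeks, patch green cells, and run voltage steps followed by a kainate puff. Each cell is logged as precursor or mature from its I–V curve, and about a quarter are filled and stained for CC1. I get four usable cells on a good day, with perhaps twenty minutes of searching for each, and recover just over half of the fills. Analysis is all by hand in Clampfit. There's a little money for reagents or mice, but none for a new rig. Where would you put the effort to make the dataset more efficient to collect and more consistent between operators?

I'd spend the money on a tdTomato reporter such as Ai14. GCaMP3 tends to fade as oligodendrocytes mature, so your "mature" cells are probably mostly premyelinating, a stage that is already linear and CC1-positive. Searching is also your clearest avoidable cost, and picking green cells may favour unhealthy ones with raised calcium. Check that your rig can image red, and allow three to four months for the cross. If your GCaMP3 is also at Rosa26, each mouse can carry one copy of each.

While they breed, I'd tighten four things:

- Write down classification rules using sodium current, input resistance and morphology. Log linear cells, including existing ones, as "differentiating (putatively premyelinating)" unless fills show sheaths. Validate blind against CC1, adding PDGFRα for precursors and MBP to check how many actually myelinate. Trust negative MBP only where neighbouring myelin stains at the same depth.
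- Include 0.2 to 0.3% biocytin routinely. Fill for fifteen minutes, withdraw slowly until the membrane reseals, and fix promptly. One cell per slice and a photograph of its position make recovery easier.
- Standardise puff concentration, pressure, duration and distance, and agree on series resistance limits, such as under 25 MΩ with less than 20% drift.
- Batch the analysis with Python and pyABF, checking it against twenty cells you've measured in Clampfit.

When the student arrives, classify thirty existing recordings independently and resolve the disagreements. Then share slices from the same animals for a few weeks, so that operator differences can't masquerade as age effects.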